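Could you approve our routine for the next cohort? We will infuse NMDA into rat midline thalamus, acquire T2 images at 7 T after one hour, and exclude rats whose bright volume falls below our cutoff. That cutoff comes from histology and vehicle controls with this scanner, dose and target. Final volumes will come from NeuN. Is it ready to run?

You are measuring an early response to injury, and such responses can extend beyond lasting damage. Here that can inflate volume about fivefold, probably through oedema. It misleads when brightness is reported as lesion size, but your scan only decides pass or fail, against a locally established threshold.

That is what it does well. By one hour, successful infusions are clearly bright, while vehicle leaves almost nothing. Your endpoint also avoids low-power cresyl violet tracing, which can miss half the damage or more. Experience across labs is mixed, which makes your own calibration the check that counts. Confirm needle position as usual, apply your cutoff and go ahead.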